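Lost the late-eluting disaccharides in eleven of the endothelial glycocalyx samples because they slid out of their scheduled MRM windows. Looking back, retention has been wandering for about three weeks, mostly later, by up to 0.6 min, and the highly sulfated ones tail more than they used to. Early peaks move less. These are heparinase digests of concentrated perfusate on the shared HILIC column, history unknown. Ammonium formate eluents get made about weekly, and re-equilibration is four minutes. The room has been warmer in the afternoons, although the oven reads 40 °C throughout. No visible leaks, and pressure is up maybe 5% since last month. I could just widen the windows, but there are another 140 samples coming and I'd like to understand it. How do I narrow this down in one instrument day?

My best bet is column fouling by perfusate salts, protein or metals, possibly including calcium from the digest, which fits the tailing, pressure rise and greater effect on sulfated species. Next come eluent variation and marginal equilibration, either of which could explain the wandering. Room temperature is least likely.

First, plot retention against eluent batch and time of day. Steps implicate the eluent, steady creep suggests fouling, and afternoon cycles suggest temperature. Then inject a standard mix three times per condition with unscheduled MRM, starting with the current method.

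Extend re-equilibration to 15 to 20 column volumes and keep that if retention steadies. Next, try fresh eluents. If retention recovers, standardize by weighing solvents and using one pH-checked buffer stock.

After lunch, replace any guard and wash to waste, within the manufacturer's limits, with about 30 column volumes each of 50% acetonitrile, mostly aqueous 100 mM ammonium formate, and 50% acetonitrile again. Equilibrate for 50 volumes and retest. Sharper peaks point to fouling. If tailing persists, try a new column, and if that tails too, suspect metal surfaces in the LC. Finish with a spiked digest, since a shift only in matrix calls for desalting before digestion.

For the 140 samples, I'd order a dedicated column and guard now, run a standard every ten injections and widen the late windows to ±1 min. If the column is an amide, also add EDTA after digestion to 2.5 mM, or enough to exceed the calcium and magnesium from buffer and perfusate. Free calcium passes through spin filters and may degrade separation. That cause isn't certain, so check that peak shape and signal hold in a pooled digest. Reinject the eleven if any digest remains.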